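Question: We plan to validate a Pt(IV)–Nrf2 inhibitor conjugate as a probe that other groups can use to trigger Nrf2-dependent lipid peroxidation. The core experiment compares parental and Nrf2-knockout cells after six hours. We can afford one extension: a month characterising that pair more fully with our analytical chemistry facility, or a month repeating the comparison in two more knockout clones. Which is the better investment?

Best answer: Consider what all those clones would share. Each lacks a gene that helps set the cell's reducing capacity, and your probe is inert until reduced. If a deletion hampers activation, it can do so in every clone, and the misleading result will replicate beautifully.

Nrf2 loss can lower SLC7A11, and a poorer cystine supply can delay Pt(IV) reduction. Three unresponsive clones might thus be three underdosed ones, and you'd distribute an "Nrf2 probe" whose effect could come from platinum. The literature is divided, which is a reason to examine your own compound.

Take the month with the chemists, because a null in the knockout can't establish mechanism until you know that the drug was released there. That remains true with an elevated baseline and a working RSL3 control. Don't let a glutathione measurement decide it, either. Low levels don't prove poor activation and normal ones don't exclude it, since reduction in live cells can rely on protein cysteines.

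Treat both lines with vehicle, conjugate, free cisplatin, free ligand and the two free agents combined, at matched doses. Cisplatin supplies platinum without the reduction step. Ask the facility for total cellular platinum, and for LC-MS of intact conjugate and released ligand at several times. Call the lost response target-dependent only if uptake and release are comparable.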